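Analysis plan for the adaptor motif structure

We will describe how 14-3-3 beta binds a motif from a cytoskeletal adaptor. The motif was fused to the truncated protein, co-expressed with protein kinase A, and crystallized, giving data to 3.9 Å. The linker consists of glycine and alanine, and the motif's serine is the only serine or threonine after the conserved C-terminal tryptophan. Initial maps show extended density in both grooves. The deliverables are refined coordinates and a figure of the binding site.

The peptide will be built in the standard direction from a known complex, with the motif's phosphoserine in the conserved pocket. Fusions require residue counting and tests of both directions when the kinase could phosphorylate a linker serine, which might bind backwards in place of the motif. This tail contains only one phosphorylatable residue, so that alternative is absent. We will refine with low-resolution restraints, check both grooves against omit maps, and leave out unsupported atoms. The figure will show the backbone and phosphate together with their density.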